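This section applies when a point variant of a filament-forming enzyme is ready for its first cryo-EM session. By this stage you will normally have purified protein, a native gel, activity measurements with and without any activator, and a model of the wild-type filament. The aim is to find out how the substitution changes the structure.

A reconstruction made straight from traced filaments may describe a tiny minority of the sample. Variants with normal gels, activity and activation can freeze almost entirely as free building blocks, which may work perfectly well unassembled.

1. Locate the residue in the filament, because position is your main warning. Count backbone-supporting contacts and residues that reorient on assembly as interface.
2. Measure ΔTm = Tm(variant) − Tm(wild type). A drop adds concern but sets no cutoff, since a destabilized domain also melts early.
3. For interface changes, blob-pick the free block first, so that the likely majority is captured. Use a box 1.5–2 times its length, a larger pick for pairs, and no helical symmetry.
4. Inspect micrographs and reference-free classes, adding tracing if filaments appear. Some interface variants still polymerize.
5. Freeze wild type at matching concentration in matching buffer, because the preparation itself may break filaments.
6. Check solubility and screen again for every ligand, since ligands can promote assembly or precipitation.

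Support for this procedure is preliminary, so let your own grids decide.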